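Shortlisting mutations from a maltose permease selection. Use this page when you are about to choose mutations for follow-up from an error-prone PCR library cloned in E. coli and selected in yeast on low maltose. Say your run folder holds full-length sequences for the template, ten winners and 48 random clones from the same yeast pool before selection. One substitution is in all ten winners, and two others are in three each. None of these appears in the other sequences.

1. Rank the substitutions by how many winners carry them. Such counts mislead when a mutation is already common before selection, but the 48 starting clones show that these three were uncommon.
2. Put the substitution found in all ten winners first. Its rise from undetected to universal is good evidence of enrichment, and no further sequencing is needed.
3. Put the other two next, since they also recur from a low start.
4. Build the usual single mutants in the verified parent and compare their growth with the parent's, beginning with the top-ranked change.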